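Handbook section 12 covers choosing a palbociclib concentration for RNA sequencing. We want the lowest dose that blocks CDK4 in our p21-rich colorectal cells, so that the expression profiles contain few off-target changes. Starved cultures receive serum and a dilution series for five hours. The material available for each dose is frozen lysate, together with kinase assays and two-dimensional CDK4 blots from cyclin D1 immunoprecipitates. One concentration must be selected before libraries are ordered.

1. Verify by DNA labeling that the harvest falls in G1, because cell cycle position affects pRb phosphorylation.
2. Blot whole lysates and calculate phospho-T826 pRb divided by total pRb. Sequence at the lowest dose where this ratio reaches its lower plateau, since it reports inhibition inside cells.
3. Never escalate to silence the cyclin D1 precipitate. Its activity and T172 phosphorylation can persist because washing should remove palbociclib and the active complexes apparently become p21-free. Escalation invites off-target expression changes.
4. For supporting evidence, precipitate p21, cyclin D1 and cyclin D3 separately. Expect decreases only with p21, even if most untreated complexes carry it. CDK2 or CDK7 inhibition also causes those decreases.
5. Divide activity and the most acidic CDK4 spot by total recovered CDK4. Record CDK4, cyclin and p21 recovery, because ratios hide redistribution.
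6. Run roscovitine throughout stimulation to show that cyclin-bound phosphorylation can visibly fall.
7. Check that cyclin D1-associated activity remains after p21 depletion of treated lysate, since this pattern rests on qualitative evidence from one line.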